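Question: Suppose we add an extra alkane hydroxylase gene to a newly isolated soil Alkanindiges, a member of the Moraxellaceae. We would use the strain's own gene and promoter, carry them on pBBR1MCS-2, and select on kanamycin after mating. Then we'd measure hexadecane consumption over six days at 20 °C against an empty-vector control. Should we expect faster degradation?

Best answer: Promoter recognition is the familiar concern, but you're using the strain's own.

The less visible assumption is that a replicon from a distant organism will function in this one. Plasmids borrow much of their copying machinery, and a host that can't provide a working match produces daughters without them. Under selection, those lineages simply never appear.

So you may have no strains to compare. If Alkanindiges cannot maintain pBBR1, both construct and control will give empty plates, and you could mistake that for poor mating technique. I don't know that it will happen, but Psychrobacter belongs to the same family, and there pBBR1MCS-2 can fail despite its advertised range. Replication is the probable reason, because adding a native plasmid's replication region can overcome the failure. Findings vary among labs, and the unmodified vector does work in at least one strain.

Check your isolate before cloning. Unless you find a vector proven in it, begin with a mobilizable shuttle bearing a replication gene, promoter and origin from a plasmid of Alkanindiges or a close relative. Transfer it and plain pBBR1MCS-2 separately, both empty, and count transconjugants per recipient. Use a backbone that can be extracted intact from purified colonies and persists through six days without selection.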